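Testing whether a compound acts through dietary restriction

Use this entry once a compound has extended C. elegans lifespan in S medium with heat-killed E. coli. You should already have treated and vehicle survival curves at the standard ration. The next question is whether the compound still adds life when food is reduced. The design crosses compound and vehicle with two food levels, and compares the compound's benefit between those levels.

This comparison requires four groups of adults. Starting L1s directly in the four conditions may not provide them. Larvae can enter dauer arrest on half of an adequate heat-killed ration, although live food may allow a dilution of some thirtyfold. That narrow margin is poorly documented, so measure it locally before reducing any larval ration.

1. **Standardize heating temperature, heating time, storage and worms per milliliter.** Each may move the point at which development fails.
2. **By default, rear one population on the proven ration, wash it at young adulthood, and then divide it four ways.** This is the main safeguard, because growth to adulthood is complete before food falls. If rearing used live bacteria, plate a sample to check for carryover.
3. **If the hypothesis requires restriction from L1, pilot the food batch.** Use 200, 100, 75, 50 and 25 percent of standard, with live-food counterparts to separate heating from quantity.
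4. **Count the proportion of adults in the pilot daily for about seven days.** This distinguishes delay from arrest. Check thin, dark, non-pumping larvae by exposing a sample to 1 percent SDS, in which dauers stay alive.
5. **Schedule the assay only with rations on which nearly everyone matures.** Rare escapers form a biased cohort. If the desired level fails, dilute less, increase the baseline or return to step 2.
6. **Avoid casually rescuing growth with peptone or live food.** Peptone can itself shorten life, and living bacteria can metabolize the compound. Either could distort the benefit you are comparing.
7. **Confirm adulthood in all four groups before scoring deaths, and retest every new batch.** Dauers can survive for a long time and be mistaken for long-lived adults.
8. **Check that reduced food extends life in the vehicle groups before interpreting the interaction.** Successful maturation does not establish that a ration promotes longevity.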